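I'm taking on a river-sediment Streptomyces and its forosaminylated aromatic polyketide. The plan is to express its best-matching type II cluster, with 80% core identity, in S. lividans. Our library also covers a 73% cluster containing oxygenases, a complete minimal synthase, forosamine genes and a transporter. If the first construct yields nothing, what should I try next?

That construct was chosen on genes that vary little with the final product. Their scores probably trace pedigree more than function, and the producer can lose every such comparison. Other groups' findings are mixed, so I need a direct test.

I'd be tempted to add the second cluster as a sugar donor. But it brings its own synthase, so if product appeared I might claim cooperation when the first construct had contributed nothing.

Better to suppose that the 73% cluster does the whole job. I'll confirm its sugar pathway by tblastn with SpnO, N, Q, R and S, then express the entire cluster alone in several media, with a SARP family activator or an empty vector. Silence without the activator wouldn't show that it needs a partner. In the native strain, I'll check that inactivating its ketosynthase removes the compound and that complementation restores it.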